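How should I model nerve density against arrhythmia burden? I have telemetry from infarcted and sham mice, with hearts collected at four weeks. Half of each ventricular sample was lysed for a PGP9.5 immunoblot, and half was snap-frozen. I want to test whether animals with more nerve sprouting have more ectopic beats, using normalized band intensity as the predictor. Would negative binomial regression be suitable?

It may suit the counts, but replace the predictor first. PGP9.5 is the enzyme UCHL1, and cardiomyocytes account for something like three quarters of it in uninjured mouse myocardium. They also drive its rise after infarction, most strongly at the border but remotely too. Your regression could therefore link ectopy to a muscle injury response.

The band's fold change is R = fN + (1 − f)M, where f is the baseline neuronal share and N and M are the neuronal and non-neuronal fold changes. If f were 0.25, losing half the nerves while other expression rose by half would give R = 1.25. You would call denervation sprouting, whatever loading control you used.

Build the predictor this way:

1. Cryosection and post-fix one frozen piece to see whether fibers are preserved.
2. Label PGP9.5 together with cardiac troponin T and a second nerve marker. Use tyrosine hydroxylase for sympathetic fibers or vesicular acetylcholine transporter for cholinergic ones.
3. Match region, depth and orientation across animals, keeping border and remote fields separate.
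4. Set thresholds against myocyte staining in each group, and accept only fiber-shaped profiles outside myocytes. Whole-field brightness would repeat the original mistake.
5. Inspect the masks for stray myocytes, and confirm that the second nerve marker supports the pattern.
6. Divide fiber area by myocardial area, average within each heart, and scale to the sham mean. Report myocyte size, since hypertrophy spreads fibers apart.

Then fit your model to those densities. If the sections fail, blot tyrosine hydroxylase against total protein and call it sympathetic marker abundance, because expression per fiber can vary. Label your existing data total myocardial UCHL1.

The myocyte share comes from sparse mouse evidence, and the remainder is not proven to be neuronal. Denervated or cell-specific knockout tissue would let you check it in your strain.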